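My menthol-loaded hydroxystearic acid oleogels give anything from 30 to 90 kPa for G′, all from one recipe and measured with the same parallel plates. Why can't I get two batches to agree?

My best bet is thermal history. Hydroxystearic acid fibres change length and branching with cooling rate and setting temperature, easily enough to explain a threefold spread. In order of likelihood, I would address these:

1. Melting and cooling vary. Hold at 85 to 90°C for ten minutes after the mixture clears, then cool identical masses in identical containers, unstirred, in a controlled bath. Measure at a fixed age, such as 24 hours.
2. Loading damages the gel. These networks recover poorly after scooping or squeezing, so load the melt onto a hot plate or cast discs to fit.
3. Menthol is evaporating. It can compete for the gelator's hydrogen bonds, so losses change stiffness. Add it last, seal the vial and weigh before and after heating.
4. The gel slips or shrinks away from the plate. Use roughened plates and normal force control, and confirm that your strain is linear, typically below 0.1%.

To separate these quickly, set three portions of one batch directly on the rheometer, using a cover and a 1 mm gap. Cool at 2°C per minute to 25°C and read at 1 Hz once G′ levels off. If they disagree, look at slip and evaporation. If they agree, repeat with your stiffest and softest batches. Convergence implicates cooling or loading, while a persistent gap points to composition, so check menthol by GC and compare gelator and oil lots.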